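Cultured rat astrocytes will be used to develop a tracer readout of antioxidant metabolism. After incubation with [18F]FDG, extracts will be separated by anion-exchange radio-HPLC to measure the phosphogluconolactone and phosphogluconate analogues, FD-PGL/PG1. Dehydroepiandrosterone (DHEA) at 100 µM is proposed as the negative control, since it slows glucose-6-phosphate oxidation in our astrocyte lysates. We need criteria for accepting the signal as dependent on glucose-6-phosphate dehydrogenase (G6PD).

Acceptance will depend on gene silencing in intact astrocytes. G6PD and hexose-6-phosphate dehydrogenase (H6PD) will be targeted in different cultures, with both proteins immunoblotted to choose the labelling day, probably day three. The signal passes if G6PD depletion lowers it relative to a non-targeting control. Our working expectation is a loss of about two thirds, with H6PD depletion making little difference.

DHEA cannot be assumed to be a negative control. A compound that blocks oxidation of the natural substrate may push tracer metabolism the opposite way, and both DHEA and G6PDi-1 can increase FD-PGL/PG1 along with uptake. Each will be tested in cells and, against vehicle, in lysates given either FDG-6-phosphate or glucose-6-phosphate (30 mM, with 0.6 mM NADP+, read at 340 nm).

We will report the combined lactone and acid area over total peak area, and that fraction times uptake per cell. A drug-induced increase will not count as failed inhibition or greater glucose flux.

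These expectations come from limited cancer-cell work, and laboratories disagree, so each must be checked in astrocytes.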